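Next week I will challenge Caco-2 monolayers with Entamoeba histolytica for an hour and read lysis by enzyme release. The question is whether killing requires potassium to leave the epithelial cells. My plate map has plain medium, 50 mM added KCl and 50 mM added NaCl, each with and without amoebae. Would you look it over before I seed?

Replace the single dose with dilution series. At 50 mM, sodium chloride alone can block most amoebic killing, concealing a real preference for potassium. Run six doublings, ending at 50 mM added cation, of KCl, NaCl, choline chloride and potassium sulfate, which supplies two potassium ions per formula unit. Keep amoeba-free blanks at every dose and normalize to killing in plain medium. Fit the concentration giving half-maximal protection for each salt. Call the effect selective if KCl needs reliably less than both controls and the sulfate matches it. Then silence host channels to test whose potassium matters.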